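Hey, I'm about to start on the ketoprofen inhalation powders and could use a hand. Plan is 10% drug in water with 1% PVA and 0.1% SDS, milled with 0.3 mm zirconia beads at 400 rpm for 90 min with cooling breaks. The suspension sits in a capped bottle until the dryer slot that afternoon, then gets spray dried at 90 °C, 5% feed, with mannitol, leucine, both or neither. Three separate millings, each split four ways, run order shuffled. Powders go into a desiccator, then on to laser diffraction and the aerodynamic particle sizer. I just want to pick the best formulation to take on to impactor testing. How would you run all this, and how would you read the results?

Let's follow the drug from mill to powder. Could the nanocrystals grow or clump while waiting? Ketoprofen dissolves at roughly a few tenths of a milligram per millilitre, against our 100 mg/mL loading, so some ripening is possible, but PVA and SDS should limit both growth and aggregation over a few hours. We'd probably need micron-sized clumps or substantial settling to upset the ranking, because droplet size and solids content mostly set the dried particle size. Shuffling also keeps hold time from consistently favouring one recipe. Sizing after milling and before drying is enough of a check.

Next, ketoprofen melts near 94 °C. Assuming 90 °C is the inlet setting, evaporation keeps the product much cooler, with an outlet of roughly 45–60 °C, so extensive melting is unlikely.

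We can therefore run it as planned. We remix before splitting, dissolve the additives fully, stir the feed, and keep drug concentration and dryer settings constant. We record outlet temperature, yield and drug content, and give every powder equal desiccator time. Then we run dry laser diffraction at low and high dispersing pressures and use mass-weighted aerodynamic distributions, comparing recipes within each milling.

We take forward the powder that consistently has the largest mass fraction at about 1–5 µm aerodynamic diameter and disperses at low pressure, with acceptable yield and drug loading. A leucine-containing powder is the likeliest winner, probably with mannitol. If two are within batch scatter, we choose on yield and drug load, and let the impactor establish the actual fine particle dose.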